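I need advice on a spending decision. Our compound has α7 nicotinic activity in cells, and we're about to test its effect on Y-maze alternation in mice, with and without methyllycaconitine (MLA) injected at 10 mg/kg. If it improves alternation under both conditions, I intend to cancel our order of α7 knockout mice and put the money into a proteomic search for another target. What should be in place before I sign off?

You need evidence that the injection blocks brain α7. MLA's potency in vitro doesn't supply it, because sparse data suggest that your dose occupies only about one in six of these receptors in mice. A compound acting solely through α7 might still improve alternation, and you would be paying to hunt for a target that isn't there.

Different labs get different answers with MLA, so test yours in the Y-maze. Run vehicle, an established selective α7 agonist, and that agonist with MLA, using the route and intervals planned for your compound. Should the agonist's improvement survive, treat your compound's survival as uninformative.

You could also build the experiment around a blocker with high measured brain occupancy. NS-6740 at 10 mg/kg subcutaneously occupies almost all the receptors and abolishes an α7 agonist's benefit in mouse object recognition. For alternation it is something to try, with the same agonist control and a group given NS-6740 alone.

Move the money only if your compound still works under a confirmed block. Until then, keep the knockout order.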